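Dear student,

A slow band on a phosphate-sensitive gel can appear before any kinase has touched the sample. The protein, made in E. coli, already carries phosphate, probably from the bacterium, and the kinase gets undeserved credit. Any standard starting material can bring a history that we mistake for our result. Now consider your plan.

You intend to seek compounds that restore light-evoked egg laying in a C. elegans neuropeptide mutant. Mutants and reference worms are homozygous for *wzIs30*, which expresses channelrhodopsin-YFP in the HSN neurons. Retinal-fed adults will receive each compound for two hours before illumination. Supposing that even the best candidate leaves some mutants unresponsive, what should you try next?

Your starting material is the worm, and its history is neuronal development. For unknown reasons, some *wzIs30* homozygotes grow abnormal HSNs. A brief adult treatment is unlikely to rebuild them, so a useful compound could look weak. Your reference worms won't correct for this if the mutant is more easily damaged.

Phosphate can be stripped off afterward, but this needs preventing. Before raising drug doses, mate mutant males homozygous for the transgene to otherwise identical hermaphrodites without it, and do likewise for the reference. Retest on fluorescent, heterozygous daughters, crossing afresh each time because selfing restores homozygotes. Check the HSNs of both genotypes by YFP before calling any compound a failure.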